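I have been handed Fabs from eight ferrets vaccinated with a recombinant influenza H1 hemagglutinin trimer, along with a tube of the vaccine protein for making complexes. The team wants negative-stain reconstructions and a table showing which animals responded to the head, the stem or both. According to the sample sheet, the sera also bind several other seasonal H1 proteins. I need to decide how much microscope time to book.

The only probe supplied is the immunogen itself, yet my table must say something about the conserved stem. With HIV Env, a matched trimer can miss conserved-site antibodies that appear on a related strain's trimer, possibly because dominant strain-specific binders drop away. That evidence is limited, and I cannot assume it transfers to hemagglutinin, but these cross-reactive sera let me check.

I will book time for sixteen complexes, plus a few repeats. From the H1 proteins the sera bind, I will choose a stable, well-folded trimer that conserves the stem and that the ferrets never encountered. Each animal's Fabs will go onto both proteins in separate tubes, with equal conditions and similar particle counts. The vaccine protein stays because the other may lose head responses.

My table will show epitopes and disassembly by probe, with the union as each ferret's minimum repertoire. Repeating the matched complex will help me judge whether a new site reflects sampling. I will check stem negatives by competition ELISA and label them "not detected with these probes."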